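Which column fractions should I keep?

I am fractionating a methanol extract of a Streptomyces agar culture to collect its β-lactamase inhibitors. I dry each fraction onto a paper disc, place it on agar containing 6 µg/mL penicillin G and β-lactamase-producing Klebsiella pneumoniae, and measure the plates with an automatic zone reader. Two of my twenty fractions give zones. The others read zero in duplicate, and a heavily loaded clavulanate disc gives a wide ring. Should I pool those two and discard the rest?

Best answer: Those rings form where inhibitor diffusing from a disc spares enough penicillin to halt the bacteria. When the agar holds only 6 µg/mL, enzyme that is partly inhibited can probably still remove the drug. A dilute or weakly active fraction then reads zero, just as a weak producer's agar plug would. Your reader cannot measure a zone that never forms, and duplicates and a heavy clavulanate disc say nothing about sensitivity to faint activity.

Keep everything until you have run equally loaded discs at 0, 6 and 60 µg/mL penicillin G. For 100 mL portions of agar, use none, 10 µL and 100 µL of a 60 mg/mL solution. Include dried solvent-only discs, which must give no ring. The lawn must also stay confluent at 60, or you should drop to the highest dose that permits this.

Save every fraction with penicillin-dependent clearing, including those active only at 60. Fractions that clear the drug-free plate contain an antibiotic and might hold an inhibitor too. Check both kinds for inhibition of nitrocefin hydrolysis before pooling.

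The choice of 60 comes from limited experience with plugs, so run a clavulanate dilution series at both doses to see what your discs can detect.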